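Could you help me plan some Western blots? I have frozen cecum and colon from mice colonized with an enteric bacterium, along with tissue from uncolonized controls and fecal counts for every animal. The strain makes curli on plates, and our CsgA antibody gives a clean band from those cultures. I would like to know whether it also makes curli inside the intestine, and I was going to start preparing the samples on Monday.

The usual single formic acid treatment can leave tissue curli trapped in the well, so positive mice appear negative. Instead, boil powdered tissue in SDS buffer and wash the pellet. In a hood, suspend it in 90% formic acid, then freeze at −80°C for an hour and lyophilize for 24 hours. Do three complete rounds with fresh acid. Load in sample buffer without boiling, blot the wells too, and look for monomer (15–17 kDa) and dimer. Well-only signal absent from uncolonized controls calls for further rounds. Evidence is limited, so compare zero, one and three rounds first.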